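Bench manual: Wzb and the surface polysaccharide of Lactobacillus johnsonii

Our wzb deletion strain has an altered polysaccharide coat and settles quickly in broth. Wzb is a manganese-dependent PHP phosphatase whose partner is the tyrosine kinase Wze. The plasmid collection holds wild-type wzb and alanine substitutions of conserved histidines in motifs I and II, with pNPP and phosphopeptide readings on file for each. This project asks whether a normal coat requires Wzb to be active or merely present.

Clear each allele against phosphorylated Wze before interpreting complementation. The readings on file are insufficient, because losing a metal-binding histidine can eliminate activity on artificial substrates while sparing dephosphorylation of the kinase. Steps 4 and 5 matter most.

1. Add the motif III catalytic arginine-to-alanine allele to the panel. It is the preferred candidate for an inactive protein, and the others provide alternatives.
2. Purify the Wze catalytic domain from Escherichia coli and confirm its phosphorylation by blot. Autophosphorylation during expression can supply a ready-made substrate.
3. Establish conditions with wild-type Wzb, beginning with 5 µg of each protein in 50 µl, pH 8, 1 mM manganese chloride, and two hours at 37°C. Adjust metal and pH as needed, since even wild type may appear dead at pH 7.
4. Run every mutant beside wild-type, no-enzyme, and EDTA tubes. These controls confirm that the assay works, set the baseline, and check metal dependence.
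5. Blot for phosphotyrosine and total Wze. Divide the first signal by the second to correct for loading, then divide by the no-enzyme ratio. Clear only alleles that remain near one after prolonged incubation, because even slow turnover might suffice in cells.
6. Shorten the reaction and dilute the enzyme when comparing rates, since an endpoint can make slow and fast enzymes look alike.
7. Introduce wild type and a cleared allele into the deletion strain and score the coat. Check Wzb abundance and folding to exclude a damaged protein, and Wze phosphorylation to confirm inactivity in cells.
8. Record failed rescue as a probable requirement for catalysis. Record rescue with hyperphosphorylated Wze as support for a noncatalytic function. Rescue by an uncleared allele shows only that the residue is dispensable.

This precaution rests on limited biochemical evidence, so do not assume which alleles will pass. For phosphatases without a known substrate, compare several independent active-site mutants and report a tentative conclusion.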